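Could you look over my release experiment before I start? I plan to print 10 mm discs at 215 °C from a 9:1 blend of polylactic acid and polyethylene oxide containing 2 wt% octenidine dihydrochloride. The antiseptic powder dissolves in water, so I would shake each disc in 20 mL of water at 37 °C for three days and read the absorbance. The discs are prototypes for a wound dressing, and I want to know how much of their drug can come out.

Measure releasable drug in 2 wt% Tween 20, made from 20 g of this surfactant and 980 g of water. Printed at 210–220 °C, your blend releases nearly all its octenidine into Tween within three days but almost none into water, even though the powder dissolves there. Keep your shaking conditions, and use standards and drug-free disc blanks in each liquid.

Culture media draw only about a tenth or less from these prints, and Tween's ability to predict wound delivery is unsettled. Run matched discs in a wound-relevant medium alongside, and report both values.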